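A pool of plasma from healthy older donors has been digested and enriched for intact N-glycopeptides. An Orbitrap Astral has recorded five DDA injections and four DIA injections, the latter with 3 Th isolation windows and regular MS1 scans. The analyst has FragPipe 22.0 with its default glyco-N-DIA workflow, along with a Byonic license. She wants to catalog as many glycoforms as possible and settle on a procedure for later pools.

A library search can report only what its library contains. Let I be the set of unique peptide-glycan pairs accepted from DDA, and L the set exported. This workflow exports only modifications with UniMod identifiers, so L excludes every pair whose glycan lacks one. Retention, R = |L| / |I|, may be little more than half. More runs or candidate glycans can enlarge I, but excluded compositions remain excluded.

Now consider the DIA scans. A 3 Th window usually isolates one dominant glycopeptide, so its spectrum resembles DDA. However, the window center does not specify the precursor's exact mass or charge. MS1 supplies both, making a library unnecessary for identification. The procedure follows from this.

1. Keep windows narrow to limit mixing, and choose their range from pilot DDA. Start with m/z 955–1655, 3 Th windows, 4 ms injections and 30% normalized collision energy. Higher energy sacrifices informative Y ions.
2. Search DIA directly in Byonic with MS1-derived precursors, allowing two per scan, at 10 ppm precursor and 20 ppm fragment tolerance. Expect only about a quarter of that depth from DIA-Umpire, and next to nothing from MSFragger treating DIA as DDA.
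3. Limit chance matches with a 1% false discovery rate per run and repeat detection.
4. Because that rate concerns peptides, verify important glycans through Y ions and monoisotopic assignments. Two fucoses exceed one sialic acid by just 1.02 Da, and oxidation equals the hexose-fucose difference.
5. If quantification requires a library, calculate R overall and per composition. Look up compositions with R = 0 in the builder's UniMod table.
6. Try extending the table or using a builder that accepts arbitrary masses. Both repairs are untested, so recalculate R and check the quantitative output. If gaps persist, label quantification as partial.

These rough yields have a narrow evidence base, and engines control errors differently, so compare routes on your own files.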